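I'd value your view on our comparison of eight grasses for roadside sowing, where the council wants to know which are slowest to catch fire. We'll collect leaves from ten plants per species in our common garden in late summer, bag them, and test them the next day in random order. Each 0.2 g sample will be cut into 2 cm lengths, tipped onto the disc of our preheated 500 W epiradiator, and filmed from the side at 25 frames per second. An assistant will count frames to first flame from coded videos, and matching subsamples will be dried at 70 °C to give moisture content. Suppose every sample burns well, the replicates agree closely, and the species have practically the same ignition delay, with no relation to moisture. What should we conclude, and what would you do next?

I would conclude that these cut leaves ignite alike on this hot disc, but I would not tell the council that the grasses are equally safe. Close replicates show that the measurement is repeatable, which it could be while missing the differences that matter.

Timing is an unlikely explanation, since your frames are 0.04 seconds apart and delays should last seconds. Coding and random order make observer bias and heater drift unconvincing too. Overnight storage could have evened out moisture, especially in paper bags, but your subsamples will show whether it did. If they span a wide range, the missing moisture effect is itself a warning, because water ought to delay ignition.

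The epiradiator discriminates best when a sample takes appreciable time to heat and dry, as a layer of thick shrub leaves does. You have a pinch of thin fragments falling directly onto a surface at several hundred degrees. Some edge will probably dry and release flammable gas almost immediately in every species, and first flame records that quickest fragment. The exposure may thus be too severe to separate them. I think this is the likeliest reading, although the result alone cannot exclude truly similar leaf tissue.

Chopping also removes much of what governs a roadside ignition. A cigarette or spark meets a tuft, with its own packing, retained dead leaves and dry litter. A species that stays green in August may resist a source that readily lights its cured neighbour, even if their leaves behave identically on your disc. More replicates would not recover that information.

Next I would test intact tufts from the same garden in late summer, ten per species with their dead material left in place. Apply a small, standard flame at the base for a fixed series of increasing exposures, and rank the species by the exposure needed for burning to continue after the flame is withdrawn. Base the sowing advice on that ranking.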